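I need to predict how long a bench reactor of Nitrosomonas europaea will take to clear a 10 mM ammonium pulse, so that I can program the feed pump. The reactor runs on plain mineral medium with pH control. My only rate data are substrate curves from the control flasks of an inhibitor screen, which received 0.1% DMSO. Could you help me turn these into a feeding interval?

Most people would fit those controls and integrate the rate equation, but that could overestimate the clearance time by up to about half. Even when growth is untouched, 0.1% DMSO can reduce apparent Km and Vmax by around a tenth to a third, with Nitrosospira multiformis seemingly more affected than your species. Your large pulse makes Vmax the critical number. Findings vary among laboratories, so measure the effect instead of applying a correction factor.

First, divide about four independent washed cultures between plain medium and 0.1% DMSO. Run substrate curves to saturation side by side at the reactor's pH and temperature, and fit each separately.

Next, take the log of each paired DMSO-to-plain ratio for both parameters, calculate mean ± t × SD/√n, and exponentiate. Admit the old data only if both 95% intervals fit within the error your schedule can tolerate.

Finally, scale the solvent-free Vmax to your reactor's biomass. With ample oxygen and roughly constant biomass, the time to fall from concentration S0 to S is [S0 − S + Km × ln(S0/S)]/Vmax.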